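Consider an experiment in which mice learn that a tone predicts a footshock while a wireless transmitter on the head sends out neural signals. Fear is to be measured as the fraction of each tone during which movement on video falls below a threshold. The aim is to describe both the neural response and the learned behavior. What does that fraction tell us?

The threshold detects stillness, so:

scored time = freezing time + other motionless time.

Reading the score as fear requires the last term to be small or separable. A transmitter can defeat both conditions. Even adult male mice can move laboriously and prop the device, which seems to overtax them, on the floor or wall. With the nose down or head tilted, resting resembles freezing, and one total cannot yield two unknowns.

Unconditioned mice have no learned freezing, so they expose the device's contribution. Film three or four implanted ones from the side, through full chamber sessions with and without it, in counterbalanced order. For both immobility and propping, calculate:

device effect = time with device − time without device.

Differences near zero, with normal posture, justify ordinary scoring. Otherwise, lighten or support the load in the hope of removing them, and measure again.

If ambiguity survives, the two measurements must come from different animals, which forfeits individual brain-behavior links and does not demonstrate equal learning. In that case, compare tone activity with baseline in recorded mice, and score freezing only in a device-free cohort given the same protocol.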